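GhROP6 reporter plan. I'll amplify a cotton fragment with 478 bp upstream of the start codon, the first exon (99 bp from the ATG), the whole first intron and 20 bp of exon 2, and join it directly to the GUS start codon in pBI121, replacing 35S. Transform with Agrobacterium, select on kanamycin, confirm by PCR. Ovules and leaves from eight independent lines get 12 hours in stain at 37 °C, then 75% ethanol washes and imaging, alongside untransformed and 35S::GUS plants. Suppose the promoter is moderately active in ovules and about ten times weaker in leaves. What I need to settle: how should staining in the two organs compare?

Could the intron mis-splice? It is complete, with both junctions and flanking exon sequence, so it should be removed normally. The trouble is the resulting reading frame. Translation starts at the GhROP6 ATG and crosses 99 + 20 = 119 nucleotides, or 39 codons plus two bases, putting the directly joined GUS out of frame. Initiation at the downstream GUS ATG should be inefficient at best.

I should rebuild with 21 bp of exon 2 and check the junction sequence, which should give blue ovules and faint or unstained leaves. As designed, expect little or no staining in either organ despite blue 35S::GUS controls, leaving the tenfold difference unreadable.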